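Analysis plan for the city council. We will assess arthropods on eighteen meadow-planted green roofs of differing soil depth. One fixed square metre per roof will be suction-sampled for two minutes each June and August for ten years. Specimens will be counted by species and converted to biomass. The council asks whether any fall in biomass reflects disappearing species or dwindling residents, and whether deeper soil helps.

Raw comparisons would present chance absences to the council as disappearances. Subtracting between-year shuffles that preserve annual totals would remove real decline too.

We will therefore pool each roof's two annual collections and divide the N individuals randomly in two. One half's size will be Poisson with mean N/2, redrawn if either half is empty. Partitioning one half against the other into lost, gained and shared species' biomass gives lag zero, which contains no between-year change. All comparisons across years will use those same halves, reported per half-sample.

Each component, transformed as sign(x)√|x|, will be regressed on lag in interaction with soil depth, with random effects for roof, starting year and comparison year. We will report medians and central 95% ranges from 1,000 subsets, each using a roof-year only once.

The agreement between halves and field replicates rests on a single grassland site. Having no replicates ourselves, we will refit without lag zero and present as findings only the trends that persist in both fits.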